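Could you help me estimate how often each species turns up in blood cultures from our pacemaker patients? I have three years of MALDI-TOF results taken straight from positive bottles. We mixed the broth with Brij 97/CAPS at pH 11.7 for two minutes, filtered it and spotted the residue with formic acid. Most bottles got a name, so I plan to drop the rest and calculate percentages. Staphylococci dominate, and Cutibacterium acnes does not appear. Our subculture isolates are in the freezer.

Resolve the unnamed bottles first, because they may contain your C. acnes. This preparation can miss it entirely despite its thick wall, and often misses Neisseria meningitidis. The buffer reportedly lyses both, so they are lost during filtration. Formic acid cannot extract material that has already gone.

1. Identify the frozen isolates from colonies, starting with the unnamed bottles. Confirm that untreated broth was subcultured anaerobically. Wherever it was not, C. acnes cannot be excluded.
2. Include the named bottles too, since mixed cultures usually give only one direct identification.
3. Calculate each frequency as bottles yielding that species on subculture divided by all positive bottles subcultured.
4. For each species, divide correct direct identifications by bottles yielding it on subculture. A good overall rate can conceal a zero here.

Evidence for the loss is limited and laboratories report mixed results, so check your own preparation. Seed blood-containing bottles with each important species, include Escherichia coli as a positive control, and compare direct and colony identifications. Wall type will not reliably tell you which species tolerate the buffer.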